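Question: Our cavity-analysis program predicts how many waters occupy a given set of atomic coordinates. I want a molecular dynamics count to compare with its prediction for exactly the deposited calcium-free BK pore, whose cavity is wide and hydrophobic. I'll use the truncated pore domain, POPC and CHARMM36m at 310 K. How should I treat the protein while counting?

Best answer: Ordinarily you would restrain it, and in this cavity that choice affects hydration. Left free, BK's inner helices draw inward and much of the water departs. Restraints block this, which misleads anyone asking whether the relaxed channel conducts.

Your comparison, however, concerns one specified geometry. Whatever the protein would do on release cannot change how much water that geometry holds, and both methods need to examine the same cavity.

Use position restraints throughout, at 1000 kJ/mol/nm² on the protein's heavy atoms. Allow about 50 ns for filling, then average the count over the same region your program uses, and report it as the hydration of the deposited conformation.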